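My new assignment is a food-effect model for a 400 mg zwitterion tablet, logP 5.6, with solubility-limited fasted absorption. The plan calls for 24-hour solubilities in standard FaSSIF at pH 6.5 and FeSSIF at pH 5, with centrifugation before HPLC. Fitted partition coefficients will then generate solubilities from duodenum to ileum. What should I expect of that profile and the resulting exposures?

I'm being asked to extend two measurements in stripped-down fluids across a range of real conditions. If an omitted ingredient interacts with something that varies over that range, the error won't be a steady offset. It may even change sign, so no single correction factor would repair it.

The omitted ingredients here are fatty acid and cholesterol, and the variable is pH. I couldn't deduce the directions, and what is known rests on a single lipophilic zwitterion. These lipids can lower fed solubility around fourfold near pH 5 yet raise it nearly as much at pH 6–7, and oleic acid can halve the fasted value. So my fed profile may run high in acidic segments, and with a fed measurement only at pH 5, I can't tell the size or sign of its error further down. Fed exposure could hide that if permeability limits it, but fasted exposure would probably be overestimated, making food seem less important.

I'll pair each standard medium with one containing oleic acid and cholesterol, at 0.53 and 0.027 mg/mL for fasted and 6.5 and 0.72 mg/mL for fed. I'll also run both fed media at pH 6.5 and 7, with dilutions allowing fivefold shifts either way. The standard and supplemented pairs will get separate fits at the original pH values, and the extra points will test where each fails. Then I'll simulate fasted and fed dosing with both sets.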